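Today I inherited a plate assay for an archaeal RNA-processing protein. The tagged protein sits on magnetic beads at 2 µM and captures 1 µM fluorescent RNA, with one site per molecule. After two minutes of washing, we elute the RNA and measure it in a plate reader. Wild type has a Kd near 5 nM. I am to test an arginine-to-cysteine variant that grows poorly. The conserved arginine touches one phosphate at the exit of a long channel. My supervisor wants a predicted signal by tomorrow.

My instinct is to write "low", but poor growth says little about what stays on a bead. I need to work from what is left of the interface. Nearly the whole channel remains, and the missing contact is neither buried nor base-specific. Provided the variant folds, which I will check by thermal melt, it should still hold RNA well.

The concentrations matter most, because they are hundreds of times the Kd. With total protein P, RNA sites R and S = P + R + Kd, the concentration of complex is [S − sqrt(S² − 4PR)]/2. I am detecting RNA, so I divide that by R. I get over 99% captured at a Kd of 5 nM, 95% at 50 nM and 72% at 500 nM. Even a precise plate reader will show little difference when both proteins capture nearly everything.

Could the washes separate them? Ignoring rebinding, retention is exp(−koff × t), and t is 120 seconds. I do not know the dissociation rate koff, so I will try 0.001 per second. That leaves 89%, while doubling it leaves 79% and a tenfold increase leaves 30%. I have no reason to assume tenfold for one contact at the exit.

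My prediction is therefore a signal close to wild type, perhaps a little lower. I will subtract empty-bead background and normalize to input, with equal protein loading. Matching wells will mean only that the variant still binds.

This expectation has limited support, and experience elsewhere is inconsistent, so I must test it here. I will book the biolayer interferometer to measure association and dissociation rates.

The growth defect still needs explaining. An exposed arginine could help recruit a partner protein, so I will assay that too. I am also ordering the serine variant, in case the new cysteine forms disulfides.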